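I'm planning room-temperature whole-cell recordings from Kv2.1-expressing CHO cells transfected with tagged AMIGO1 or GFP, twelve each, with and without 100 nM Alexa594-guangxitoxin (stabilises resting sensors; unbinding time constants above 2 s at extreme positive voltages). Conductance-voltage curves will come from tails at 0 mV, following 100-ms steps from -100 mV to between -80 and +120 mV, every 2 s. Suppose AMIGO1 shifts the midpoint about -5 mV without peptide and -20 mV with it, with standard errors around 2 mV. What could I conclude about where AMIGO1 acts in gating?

The useful feature here is that the toxin changes which step limits opening. Normally, Kv2.1 sensors largely move before the pore opens, so favouring their early movement shifts conductance only slightly. With resting sensors stabilised, that movement governs the curve and its modulation becomes more visible.

One worry is toxin leaving during the steps. With time constants above 2 s, less than about 5% dissociates per 100-ms pulse, and rebinding at -100 mV limits accumulation. That is unlikely to produce an extra 15 mV.

AMIGO1 could also weaken toxin binding. It would need to lower occupancy appreciably, which should tend to show as a low-voltage, toxin-free component in the curves. Comparing resting Alexa594 labelling across concentrations would check this. Finally, toxin-bound channels activate slowly, so your 100-ms midpoints may partly reflect faster activation and shouldn't be converted directly into equilibrium energies.

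The extra shift of about 15 mV, with an uncertainty of roughly 3 to 4 mV, would be convincing. Given comparable toxin occupancy, it supports AMIGO1 promoting early voltage-sensor activation, rather than acting solely on final pore opening, which would not readily explain the amplification. It wouldn't locate the physical contact or exclude a smaller pore effect. Gating currents without toxin would be the direct confirmation.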